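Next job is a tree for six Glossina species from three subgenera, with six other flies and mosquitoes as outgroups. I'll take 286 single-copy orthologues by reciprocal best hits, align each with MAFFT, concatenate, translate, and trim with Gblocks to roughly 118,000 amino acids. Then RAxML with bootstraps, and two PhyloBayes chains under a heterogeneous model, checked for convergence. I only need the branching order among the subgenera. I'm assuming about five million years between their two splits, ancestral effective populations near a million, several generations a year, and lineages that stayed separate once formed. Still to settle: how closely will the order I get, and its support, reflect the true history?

If this tree came out wrong despite high bootstraps and converged chains, the first suspect would be concatenation, since neither check tests whether the genes share one history. Your numbers let us size that up. Five million years at, say, three to five generations a year is 15–25 million generations. Dividing by twice the effective population gives roughly 7–12 coalescent units. The expected fraction of discordant gene trees is two-thirds times e to the minus that length, or below about 0.04%, which is less than one of your 286 genes. Even a fivefold larger population would leave the true order clearly dominant. Introgression could mislead, but your assumption that the lineages stayed separate excludes it.

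The second suspect is distant outgroups pulling the root onto a fast-evolving subgenus. That bias would have to outweigh five million years of shared substitutions across 118,000 sites, which should amount to hundreds of changes as a rough estimate. With a heterogeneous model as a cross-check, that is unlikely, and rerunning without the mosquitoes is an easy test.

The third is translating after alignment, because nucleotide gaps that don't respect codons can shift the reading frame, and both programs would inherit the error. Use codon-aware alignment or translate first, and check for internal stops. Such damage is usually conspicuous, and it is unlikely to favour one wrong grouping consistently across genes.

Under your assumptions, I'd expect the recovered order to be the true one, with bootstrap support at or near 100% and posterior probabilities near 1. Large concatenations can give such values too readily, but here they should reflect a long, well-resolved internal branch. Some individual gene trees will disagree, mostly because single proteins carry few informative changes, and that needn't undermine the result.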